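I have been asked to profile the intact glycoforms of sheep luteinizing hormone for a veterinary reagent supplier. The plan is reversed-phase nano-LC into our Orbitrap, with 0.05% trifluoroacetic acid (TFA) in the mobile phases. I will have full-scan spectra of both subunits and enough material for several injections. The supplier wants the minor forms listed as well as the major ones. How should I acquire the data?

Plain full scans may hide minor forms, because TFA adducts split the signal. I'll look n × 113.993/z above each parent, for one to three adducts at charge z.

My reflex would be in-source collision-induced dissociation. It works for some glycoproteins, but has failed in one human chorionic gonadotropin (hCG) setup. For recombinant hCG on an Exactive Plus, All Ion Fragmentation (AIF) at the minimum 10 eV cuts the alpha subunit's adduct-to-parent ratio about tenfold. That isn't established for my hormone.

So I'll fix the column and source and inject one sample with no dissociation, in-source dissociation and minimum-energy AIF. I'll compare parent intensities and adduct ratios for strong, medium and weak glycoforms, and look for glycan loss against the first run, especially sialic acid (291.095 Da).

Halving TFA leaves hCG's adducts, so I won't count on that. If adducts matter, I'll take whichever mode helps most without shifting the pattern. If they still interfere and I can spare resolution, I'll test AIF with 0.05% difluoroacetic acid replacing all the TFA.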